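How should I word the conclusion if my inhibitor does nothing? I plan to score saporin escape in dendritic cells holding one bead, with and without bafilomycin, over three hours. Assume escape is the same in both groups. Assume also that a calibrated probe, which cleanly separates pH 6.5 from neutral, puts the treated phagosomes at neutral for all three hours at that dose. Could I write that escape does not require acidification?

You could. The worry arises when bafilomycin leaves phagosomes mildly acidic, as it can in the MutuDC line. Continued escape then leaves the role of that mild drop open, and calls for an ammonium chloride comparison. Findings vary among laboratories, which is why pH needs checking in the cells you actually use.

Your calibrated probe is that check. It can resolve a small drop and, on your assumption, finds none at any point. Go ahead with bafilomycin alone, and write that acidification is dispensable within the sensitivity of your assay.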